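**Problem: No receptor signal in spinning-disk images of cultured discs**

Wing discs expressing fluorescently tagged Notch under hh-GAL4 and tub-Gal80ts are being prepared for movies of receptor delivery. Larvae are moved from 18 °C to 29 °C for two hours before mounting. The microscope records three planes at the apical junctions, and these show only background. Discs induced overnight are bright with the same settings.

Extend the stack through the entire cell height and search the posterior compartment at high magnification for isolated positive cells. Two hours can already induce scattered cells, but their Notch is still in perinuclear endoplasmic reticulum, below your planes. Switching to overnight induction would lose this single-cell starting point. Once you find cells, chase at 18 °C to follow the protein outward. These expectations come from limited fixed-tissue work, and fluorescent proteins mature slowly, so if nothing shows, immunostain sibling discs for the tag and Calnexin before lengthening the pulse.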